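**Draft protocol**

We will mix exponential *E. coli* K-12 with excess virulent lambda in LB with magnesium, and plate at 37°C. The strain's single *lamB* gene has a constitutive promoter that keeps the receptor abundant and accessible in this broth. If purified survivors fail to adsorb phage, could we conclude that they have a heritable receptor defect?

**Comments**

Selecting for receptor loss can mislead when the medium leaves normal cells poorly equipped to bind phage, so that they survive too. Scarce receptor probably explains why LUZ24-like phages can fail to select *Pseudomonas* mutants in LB, although reports are mixed and clearing needs checking in each system.

That requires a parent short of exposed receptor, and your promoter rules this out. The conclusion would be sound, so proceed in LB with the ordinary controls.

1. Plate the parent with and without phage to confirm killing.
2. Streak independent survivors three times on LB.
3. Retest resistance and adsorption beside the parent in the same medium.
4. Sequence *lamB*, and complement.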